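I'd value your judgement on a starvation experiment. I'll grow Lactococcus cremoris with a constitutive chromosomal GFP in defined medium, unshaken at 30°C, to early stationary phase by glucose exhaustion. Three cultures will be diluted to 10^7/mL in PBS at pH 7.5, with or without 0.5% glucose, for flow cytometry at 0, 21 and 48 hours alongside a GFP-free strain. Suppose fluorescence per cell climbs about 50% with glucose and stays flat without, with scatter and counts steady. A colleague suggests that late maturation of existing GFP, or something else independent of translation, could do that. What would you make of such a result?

Let's ask what we need for fluorescence to track GFP synthesis. The usual reporter logic comes from aerated cells with near-neutral cytoplasm, so it assumes enough oxygen for maturation and a steady pH. An unshaken, acid-producing Lactococcus culture guarantees neither.

We could well start with some immature GFP. To explain a 50% rise, at least a third of the total would have to be dark initially. But chromophore maturation needs oxygen and no ATP, and both suspensions get oxygen when diluted into PBS. That pool should light up without glucose too, and respiration or other oxygen consumption would, if anything, slow it in the fed cells. The flat control argues strongly against this explanation.

Internal pH deserves more thought, because glucose powers proton export and could brighten existing GFP. For a typical variant with a pKa near 6, we would need starved cells to stay at roughly pH 6.3 or below while fed cells became neutral. That would be credible in acidic spent medium. After two days in pH 7.5 buffer, however, lactic acid should have left and the cytoplasm should be near the flat part of the GFP response. Energisation would also act within minutes, so a continuing climb would fit it poorly.

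Can these cells make protein without added amino acids? They are auxotrophic, but turnover, internal pools and carryover can supply a modest amount, and glucose provides the missing energy. Steady scatter and counts argue against enlargement or selective loss, while the GFP-free strain checks autofluorescence.

We would read the result as most likely reflecting continued, glucose-dependent GFP synthesis in non-growing cells. It doesn't imply a 50% rise in total protein, since stable GFP can accumulate while other proteins are recycled. Adding chloramphenicol to a glucose arm would test your colleague's suggestion directly, and we expect it to abolish most of the rise.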